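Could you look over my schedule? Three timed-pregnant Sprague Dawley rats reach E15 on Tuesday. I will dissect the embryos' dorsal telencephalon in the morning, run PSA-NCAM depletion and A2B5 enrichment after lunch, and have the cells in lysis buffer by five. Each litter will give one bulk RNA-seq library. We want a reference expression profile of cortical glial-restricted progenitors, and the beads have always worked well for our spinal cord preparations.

Plate the cells on Tuesday and give them about a week of selective culture before lysis. Expect close to 80% of your eluate to be postmitotic neurons. In cortex they are A2B5+/PSA-NCAM− too, so even flawless bead separation keeps them. Their weaker attachment and poor survival in progenitor medium let you remove them.

1. On Tuesday, stain a small sample for βIII-tubulin. The expected proportion has limited support, so get your own baseline.
2. Seed the rest on fibronectin/laminin at 37°C, using DMEM/F12 with N2-type supplements and 10 ng/mL bFGF. Leave out serum, which induces astrocytes. Do not swap in PDGF-AA, or you will keep neurons and lose progenitors.
3. Passage each litter's culture twice on the same schedule, throwing away unattached cells.
4. The following Tuesday, score 300 cells in a sister well for βIII-tubulin. If none stain, rinse and lyse. Otherwise, consider another passage for all three.
5. Use spare wells to confirm that the cells can generate astrocytes and oligodendrocytes but not neurons.

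Call your reference culture-expanded. If you need the in vivo state, pilot single-cell sequencing instead.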